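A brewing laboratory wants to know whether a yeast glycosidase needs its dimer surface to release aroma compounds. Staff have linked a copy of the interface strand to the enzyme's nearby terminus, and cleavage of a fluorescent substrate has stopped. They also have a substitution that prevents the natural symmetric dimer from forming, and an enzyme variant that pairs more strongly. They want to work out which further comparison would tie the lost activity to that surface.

The right comparison follows from how the signal arises.

1. Assume that fluorescence comes from active dimers and that only monomers with uncovered interfaces can pair.

2. The linker presents the strand at effective concentration C. If its untethered dissociation constant is K, the ratio of covered to open monomers is C/K. The open fraction is therefore 1/(1 + C/K).

3. Pairing needs two open monomers, so the dimer dissociation constant D becomes an apparent D(1 + C/K)².

4. Suppose the substitution weakens one strand's contact a hundredfold. The natural dimer contains two such contacts and, if their energies add, is weakened ten thousandfold. A mutant tail binding an intact site pays the penalty only once.

5. Take illustrative values of 10 mM for C and 10 µM for K. Mutation raises K to 1 mM, yet only one monomer in eleven is open. Both fusions could look inactive, wrongly suggesting that any tail ruins the enzyme.

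6. Suppose the stronger variant improves each contact by a factor s, including the tail's. The apparent constant becomes (D/s²)(1 + sC/K)². When C greatly exceeds K, s nearly cancels. Stronger pairing therefore need not displace the tail.

7. An inert control needs K well above C. The safer way to achieve this is to scramble the strand, moving its contact residues out of register while retaining composition and linker.

8. Measure unfused, native-tail and scrambled-tail enzymes at equal concentrations under the actual assay conditions. Native-tail inhibition with normal scramble activity supports a specific block. If the scramble inhibits, test another and the linker alone. Repeat whenever the variant, activator or buffer changes.

This is a simplified model, supported by one protein in which residual binding was inferred. Step 8 checks the controls for this glycosidase, and a point mutant that proves inert there remains usable.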